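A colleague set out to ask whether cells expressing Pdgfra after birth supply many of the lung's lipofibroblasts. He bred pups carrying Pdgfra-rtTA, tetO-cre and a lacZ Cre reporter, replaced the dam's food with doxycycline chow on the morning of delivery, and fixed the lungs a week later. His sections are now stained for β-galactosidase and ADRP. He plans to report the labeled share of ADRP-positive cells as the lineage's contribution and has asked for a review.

A newborn mouse does not eat chow, so the drug in this experiment had to arrive through milk, probably in amounts too small for thorough labeling. An unlabeled lipofibroblast could therefore belong to the lineage and simply have escaped recombination. His estimate is likely to be too low, and injecting the dam would depend on the same route.

He should repeat the induction with direct dosing. After a pregnancy on ordinary food, each pup should receive a single intraperitoneal dose of 100 mg/kg doxycycline on the day it is born. For a 1.6 g animal, that means 16 µL of a 10 mg/mL solution in sterile saline, delivered through a needle no thicker than 30-gauge. The dam should then eat 625 mg/kg doxycycline chow until the P7 harvest.

Support for the difference between routes is only descriptive, but his spare sections let him test it. He can compare the labeled fraction of PDGFRα-positive cells in the old and new litters, with undosed animals of the same genotype for background. Any claim about lipofibroblasts should wait for that check.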